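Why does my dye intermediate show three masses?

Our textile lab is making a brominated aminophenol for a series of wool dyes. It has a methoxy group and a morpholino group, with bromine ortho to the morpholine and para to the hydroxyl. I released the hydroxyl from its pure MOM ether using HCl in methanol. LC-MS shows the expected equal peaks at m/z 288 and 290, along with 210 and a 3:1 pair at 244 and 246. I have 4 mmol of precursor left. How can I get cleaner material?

The ion at 210 is 78 below your product and fits replacement of bromine by hydrogen. The 3:1 pair, 44 below, fits replacement by chlorine from your acid. Your strongly activated ring probably loses bromine reversibly when protonated, and chloride turns the released halogen into a chlorinating mixture.

Change the counterion before adjusting time or temperature. HBr releases Br₂ instead, which can regenerate the intermediate you want.

For each millimole of precursor, use 10 mL of dry methanol and cool to −60 °C. Working in a hood, add 0.30 mL of acetyl bromide slowly to control the exotherm. After 30 minutes, let it warm and stir for about 12 hours. Check conversion, then concentrate under vacuum to collect the hydrobromide without washing. Do not start from a hydrochloride or add an electron-rich scavenger.

Experience with this remedy is slight, so begin with 0.2 mmol and see whether 210 and 244/246 are absent. Use elemental or halide analysis to establish the salt's formula weight before making your dyes.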